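An analyst who adds calcium chloride to a brown seaweed extract naturally takes the precipitate for alginate, the polymer that calcium is known to gel. After mild extraction, however, other substances come down too, and the balance weighs them all. Some alginate also stays dissolved, so finding the real yield takes analysis of the composition of every fraction.

Gut microbiologists face a related difficulty when they credit bacteria with all the extra acid in a food fermentation, relative to a water blank. Some comes from the digested food, having persisted through dialysis for reasons unknown. The blank lacks this contribution and cannot cancel it.

In each case, an inclusive figure is mistaken for a specific one.

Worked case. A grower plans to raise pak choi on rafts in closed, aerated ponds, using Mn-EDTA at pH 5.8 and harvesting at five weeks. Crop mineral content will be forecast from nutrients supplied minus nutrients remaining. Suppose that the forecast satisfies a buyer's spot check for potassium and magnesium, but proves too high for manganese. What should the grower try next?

The manganese removed from the pond is the inclusive figure, like the pellet or the extra acid. The crop's portion may be much smaller. Believing the forecast, the grower might decide that the rest is locked in the roots and waste a season changing cultivars. Yet in lettuce, the share found nowhere in the plant ranges from zero to over half, and can be large with the same chelate and pH while other elements balance. Its fate is uncertain, and in pak choi such a loss is a suspicion to test.

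A better starting sample, which rescues the fermentation, would not reveal a loss during growth. The grower should follow the seaweed analyst and examine the product. Dry, weigh and analyse young leaves and mature leaves, with their stalks, and roots. Uptake is the sum of dry mass times concentration. Add the manganese remaining in solution and divide by analysed inputs. Low recovery, with most elements at 90 to 110%, would point to a manganese-specific loss. For ponds without tissue data, quote depletion only as a maximum, with no blanket discount.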